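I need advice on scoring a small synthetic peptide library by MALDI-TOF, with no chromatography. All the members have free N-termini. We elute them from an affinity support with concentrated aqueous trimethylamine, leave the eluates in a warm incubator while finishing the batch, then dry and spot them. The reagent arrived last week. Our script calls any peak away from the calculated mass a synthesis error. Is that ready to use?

Your script could reject correctly made peptides. Even newly bought trimethylamine can contain formaldehyde, which adds 12.000 Da to N-termini in solution, before any instrument is involved. Have the script flag +12.000 partners of singly charged ions as possible adducts. To suppress them, add n-propylamine to the eluent at 7–9 mol% of the trimethylamine and leave it for 20 minutes at room temperature before use. Survival through drying and spotting is uncertain, so spot one known peptide with no trimethylamine, with untreated eluent and with pretreated eluent. An adduct should appear only with untreated eluent.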